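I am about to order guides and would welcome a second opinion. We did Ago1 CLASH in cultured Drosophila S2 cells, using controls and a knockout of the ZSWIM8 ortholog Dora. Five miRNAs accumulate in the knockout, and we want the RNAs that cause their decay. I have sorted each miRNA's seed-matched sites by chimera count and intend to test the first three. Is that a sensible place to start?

Chimera counts reflect expression, binding and ligation efficiency. In mammalian samples, this can leave triggers buried beneath ordinary targets, which is why conserved pairing and 3′ binding energy guide the choice there. Your libraries come from cultured fly cells, however, where triggers are often the most abundant chimeras. Strict pairing filters could even discard a fly trigger that needs little 3′ pairing. Go ahead with your top three by count. Experience differs among labs, so check each site by deleting it and asking whether the miRNA rises only when Dora is present.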